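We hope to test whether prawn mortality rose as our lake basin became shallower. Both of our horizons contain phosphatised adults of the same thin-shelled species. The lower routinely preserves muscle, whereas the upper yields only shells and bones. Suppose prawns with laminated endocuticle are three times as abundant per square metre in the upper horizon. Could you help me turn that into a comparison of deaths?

Your upper horizon preserves no muscle, which removes your best means of telling deaths from moults there. An empty shell could be either, and lamination cannot safely fill the gap. Moults can keep even their fine inner laminae in the one freshwater prawn for which this has been described. The evidence is limited, but your threefold rise could reflect additional cast shells.

For the lower horizon, count prawns containing body muscle as carcasses and cuticle-only prawns as probable moults, keeping unclear cases apart. This is a reasonable working scheme of unknown accuracy.

That horizon also lets you test lamination in your species. Take three to five muscle-bearing carcasses and as many clear moults of similar size, image existing breaks at equivalent body positions by electron microscopy, and score the inner laminae blind. Only if moults alone consistently lack them should you use the feature as support, with confirmation on further specimens.

For now, classify the upper prawns as indeterminate. Report an increase in prawn remains, and draw no conclusion about a change in mortality.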